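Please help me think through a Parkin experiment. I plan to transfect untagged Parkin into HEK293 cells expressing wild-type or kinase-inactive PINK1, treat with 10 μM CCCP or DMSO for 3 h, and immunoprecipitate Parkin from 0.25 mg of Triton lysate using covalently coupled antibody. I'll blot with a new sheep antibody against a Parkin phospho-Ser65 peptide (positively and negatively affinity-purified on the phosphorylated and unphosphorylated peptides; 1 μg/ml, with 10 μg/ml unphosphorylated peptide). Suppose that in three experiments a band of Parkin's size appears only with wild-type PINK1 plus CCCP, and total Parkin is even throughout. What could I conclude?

Let's begin with what the antibody was selected on, which is a short synthetic peptide. Carrying that specificity over to a protein requires the epitope to be exposed and similar phosphorylated sequences to be absent from the same position on the blot. Ser65 lies in Parkin's folded ubiquitin-like domain, but SDS denaturation exposes it. Negative purification and excess unphosphorylated peptide suppress recognition of unmodified Parkin, and our equally loaded negative lanes show that this has worked.

Could we be seeing another phosphosite on Parkin? It would have to resemble the Ser65 peptide well enough to bind and also depend on both PINK1 activity and CCCP. That is possible, but much less likely than recognition of the intended site.

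Could it be a co-precipitating protein? The strongest candidate is ubiquitin, which PINK1 phosphorylates at its own Ser65 in a related sequence. However, free ubiquitin runs near 8.5 kDa, ubiquitinated Parkin runs above the roughly 52 kDa unmodified protein, and other conjugates would usually give a ladder or smear. To mislead us, a conjugate would have to cross-react, survive the immunoprecipitation and form a single band just where enriched, overexpressed Parkin runs. That is a lot to ask. Antibody heavy chain also runs nearby, but covalent coupling limits its release, and it would not track PINK1 activity.

We can therefore conclude, with good confidence, that Parkin becomes phosphorylated at Ser65 in these cells after CCCP treatment, and that this requires PINK1 kinase activity. An S65A Parkin lane is the natural confirmation for a new antibody, and we should expect the band to disappear. The experiment alone does not show that PINK1 transfers the phosphate directly, what fraction of Parkin is modified, or that its ligase activity rises.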